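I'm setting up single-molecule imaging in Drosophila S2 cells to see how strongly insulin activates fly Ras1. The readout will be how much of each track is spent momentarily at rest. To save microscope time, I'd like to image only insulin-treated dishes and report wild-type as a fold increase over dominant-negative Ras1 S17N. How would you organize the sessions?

Spend the first session testing your denominator. In human SW48 cells responding to EGF, KRAS S17N is trapped more than wild-type and even oncogenic KRAS. If its tight binding to the exchange factor SOS1 is responsible, fly Sos could do the same to your control, and real activation would yield a ratio below one. Other labs' experience is mixed, which is a further reason to measure it in S2 cells.

Prepare wild-type, S17N and an active mutant such as G12V at similar expression. Starve them of serum, then record about 20 cells for each, both before insulin and near the expected peak of signaling. Don't drop the untreated recordings, as the decision rests on them. For every cell, divide time at rest by total tracked time, and see whether G12V sits above untreated wild-type as your readout requires.

If S17N also sits clearly above untreated wild-type, abandon it as the denominator. Report the insulin response relative to starved, untreated wild-type, and back it with a pull-down of GTP-loaded Ras1.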